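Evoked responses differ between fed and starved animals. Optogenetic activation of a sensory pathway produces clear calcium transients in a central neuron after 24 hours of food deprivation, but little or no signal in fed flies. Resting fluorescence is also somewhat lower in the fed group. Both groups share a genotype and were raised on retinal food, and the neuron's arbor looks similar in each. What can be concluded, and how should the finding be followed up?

Feeding state affects the measured response, but you cannot yet conclude that hunger modulates this neuron. The change could be upstream, and dimmer resting fluorescence could reflect lower calcium or less indicator.

1. Match retinal exposure during the final 24 hours, and interleave groups at the same time of day.
2. Coexpress tdTomato and depolarize with high potassium to check expression and responsiveness. Compare raw changes alongside ΔF/F.
3. Image the sensory terminals across light intensities. Equal responses point to altered release or something downstream.
4. Refeed starved flies to test reversibility, comparing nutritive D-glucose with sweet but nonnutritive arabinose.
5. Knock down candidate receptors at the implicated site, starting with those for sNPF, dopamine and insulin.

If fed flies remain silent, inhibition may be masking the input. Reimage dendrites in both groups after 15 minutes in 150 µM picrotoxin plus 50 µM CGP54626, with treated no-retinal controls for spontaneous activity. Recovery alone wouldn't prove that feeding controls the inhibition. You can also patch the neuron to look for subthreshold input.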